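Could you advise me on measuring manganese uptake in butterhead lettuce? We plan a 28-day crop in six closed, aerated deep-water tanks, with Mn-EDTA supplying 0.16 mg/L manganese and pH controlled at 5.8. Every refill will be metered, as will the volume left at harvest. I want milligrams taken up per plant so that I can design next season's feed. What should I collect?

Most people would worry first about transpiration changing the solution volume, but your metering covers that.

I'd think harder about how readily a closed tank invites measurement by difference. When several things contribute to a total, assigning it all to one makes that one too large. People isolating fat cells meet this when albumin from their buffers survives washing: the protein assay counts it, and the cells seem to contain more protein than they do.

Your total would be manganese gone from solution, and the uninvited contribution would be whatever leaves without entering a plant. That share ranges from nothing to more than half, depending on the system. It can be large with EDTA, at your pH, while other nutrients add up nicely. Precipitation or microbial oxidation may be responsible, though neither is confirmed. You could design your feed around twice the real uptake.

So collect plants from every tank. Separate young leaves, mature leaves and roots, then dry, weigh and analyze each. Young leaves alone will read low, and roots can't be assumed to contain whatever is missing. Multiply each dry mass by its manganese concentration and add the products to get uptake per plant.

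Analyze the fresh and final solutions too, and list any manganese found in neither crop nor water as unaccounted for. If tissue analysis falls through, quote depletion as the most the plants could have taken, without applying a correction factor.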